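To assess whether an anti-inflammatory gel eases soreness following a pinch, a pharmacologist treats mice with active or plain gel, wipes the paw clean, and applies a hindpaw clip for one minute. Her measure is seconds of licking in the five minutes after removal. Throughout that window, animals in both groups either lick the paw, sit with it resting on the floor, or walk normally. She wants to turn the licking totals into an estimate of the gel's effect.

Behaviors share a fixed observation time. Ignoring overlap, T = L + S + Q, where T is the window, L is licking, S is shaking and Q is ordinary activity or rest. Responding time is thus L + S. With a clip attached, S can grow at the expense of L, so less licking may conceal a stronger response. Her window follows removal and contains only licking, resting and normal walking. Hence S = 0, and L captures the responding time. She should compare mean licking seconds as usual, report the difference with a confidence interval, and read a decrease as reduced soreness.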